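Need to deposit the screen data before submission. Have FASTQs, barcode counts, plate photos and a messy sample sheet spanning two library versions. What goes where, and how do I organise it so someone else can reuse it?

Put the FASTQs in ENA or SRA under one project, and everything else in a single Zenodo record, with each citing the other. GEO is a good alternative if your journal prefers reads and counts together, and the BioImage Archive suits large photo collections.

Fix the sample sheet first, keeping an untouched copy. Make one row per sequenced sample, with a unique ID, library version, strain, condition, dose and units, timepoint, biological replicate, batch and matching control. Use a separate file manifest to link those IDs to FASTQs and photos. Mark anything you cannot reconstruct as unknown, and flag excluded samples with a reason.

Upload demultiplexed, otherwise unprocessed, gzipped FASTQs with MD5 checksums. Start this week, since validation can take days and you can hold the reads private until publication.

The Zenodo record should contain:

- A README describing the design, every column, and the read layout, including barcode position and flanking sequences.
- The sample sheet and manifest as TSV files, with sequence accessions added.
- A barcode-to-gene map for each library version, with the genome annotation used and a note of what changed.
- Raw integer counts for each version, with normalised scores in separate files.
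- The original photos, zipped by experiment, with plate layouts.
- The scripts, software versions and parameters that turn reads into results.

The two versions are the main trap for a reuser. Keep their counts separate, so that a mutant absent from one library never looks like a dropout with zero reads. If you are unsure which version a sample used, match its reads against the barcodes unique to each. Import gene names as text if you use Excel, which turns some into dates.

Reserve the Zenodo DOI for the manuscript, choose CC0 or CC BY, and check how reviewers will get access. Before publishing the record, ask a colleague to reproduce one figure from those files alone.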